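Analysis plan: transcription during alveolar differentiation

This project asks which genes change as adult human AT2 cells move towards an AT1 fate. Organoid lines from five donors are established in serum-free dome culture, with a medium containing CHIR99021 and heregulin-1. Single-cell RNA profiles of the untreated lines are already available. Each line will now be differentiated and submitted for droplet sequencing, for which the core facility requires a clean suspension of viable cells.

**Induction.** From day 10 to day 17, cultures will receive unchanged expansion medium plus a LATS inhibitor, replaced every two to three days. We will not use the customary withdrawal of Wnt activators and growth factors. It is dispensable for AGER expression and can yield vacuolated organoids that resist dissociation, risking libraries dominated by damage.

**Pilot.** Evidence for better health is qualitative. Starting from 10 µM TRULI, we will therefore select dose and digestion time by live AGER-positive singlets per spare dome. Intact organoids stained for AGER and SFTPC will show whether digestion selectively loses AT1-like cells.

**Collection.** TrypLE digestion at 37°C will be checked, with pipetting, at four-minute intervals and ended when cells are mostly single. We will reserve thirty minutes. Samples will be quenched cold and pelleted at 400 × g for five minutes.

**Analysis.** We expect a mixture, so AGER-expressing cells will be compared with AT2 cells within each donor. They will be annotated as transitional unless their wider profile supports maturity.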